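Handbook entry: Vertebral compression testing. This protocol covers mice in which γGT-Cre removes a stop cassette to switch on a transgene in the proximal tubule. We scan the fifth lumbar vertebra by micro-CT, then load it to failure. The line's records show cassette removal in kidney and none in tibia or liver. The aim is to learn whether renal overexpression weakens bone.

1. Before crushing anything, reserve a neighboring vertebra from several mice and run PCR for cassette removal, testing the cord separately. γGT-Cre can recombine in spine while long bone stays negative. The tibia has a different embryonic origin, so it cannot show whether your specimen carries an activated transgene.
2. Inspect tails and review intact spine scans for wedging or fusion, tallying defects by genotype. A misshapen vertebra can fail early whatever the kidney does.
3. Measure a recombination-negative limb bone too, along with serum minerals and hormones. Changes there are better evidence of a systemic effect, which can coexist with a local one.
4. If the spine is positive, assay transgene expression there. Mark vertebral strength, body length and whole-body density as potentially confounded, because each depends on the spine.
5. Confirm with an adult-induced proximal tubule driver. Weakness that disappears despite comparable renal changes suggests an extrarenal or developmental cause.

Spinal activity is documented only sparsely, so let your own PCR decide whether this cassette is affected.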